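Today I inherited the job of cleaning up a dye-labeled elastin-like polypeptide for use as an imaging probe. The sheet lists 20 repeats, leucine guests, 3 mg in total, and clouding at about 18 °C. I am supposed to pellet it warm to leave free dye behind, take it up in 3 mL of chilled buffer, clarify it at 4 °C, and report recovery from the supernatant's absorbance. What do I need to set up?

I cannot assume that 4 °C reverses what happened at 18 °C. Unlike long versions, short leucine chains can stay clumped, so I could spin away my probe.

I need an iced sonication bath. I'll keep warming brief, put the pellet straight on ice, and give the suspension an initial 30 minutes of sonication before clarifying. Working in 10 mL gives 0.3 mg/mL, below the rough 0.4 mg/mL threshold.

This hasn't held in every lab, so I'll spin a little first and see on a gel which fraction holds the probe.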